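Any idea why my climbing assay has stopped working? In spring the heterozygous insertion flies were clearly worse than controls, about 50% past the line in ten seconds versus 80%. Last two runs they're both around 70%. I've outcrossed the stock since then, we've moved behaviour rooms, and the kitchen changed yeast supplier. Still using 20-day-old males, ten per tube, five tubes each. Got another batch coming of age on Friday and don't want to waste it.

My best bet is the outcross. Most of the change is in the mutants, and climbing is very sensitive to genetic background, so the spring defect may have come from something you've now crossed away. The insertion itself could also have been lost if you weren't following it, or if you picked the reddest mini-white eyes and followed an unsuspected second insertion instead. Next comes the room, since temperature, light and humidity all affect climbing. Yeast is the least likely, and a control shift from 80% to 70% could be noise with five tubes.

Here is how I'd use Friday's batch.

1. Before then, confirm the insertion by junction PCR on a few siblings and the original stock, since the marker alone doesn't tell you which insertion you have. Include every eye shade you see, as the right one can be the paler. If it's missing or segregating, genotype the test flies afterwards and rederive the stock from confirmed carriers or the original.
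2. Sort the males at least 24 hours ahead, preferably 48, because CO2 impairs climbing. Aim for ten tubes per genotype, and include the original stock if you have any of the right age.
3. Test the same tubes in both rooms if you can, with half starting in each. Match the spring time of day, record the temperature, and allow 30 minutes to acclimatise.
4. Run mutants and controls side by side with coded labels, for three trials a minute apart. Average the trials and treat each tube as one replicate.
5. Film everything, so you can also score height at four or five seconds, which can reveal a defect that the ten second cutoff misses.
6. Keep the flies and retest at 30 days, when a mild defect may be clearer.

If the gap returns in the old room, the conditions are responsible. If only the original stock climbs badly and both carry the insertion, it's background. If neither is informative, rear original and outcrossed heterozygotes together with their controls, on both yeasts if possible.

The best controls from now on are non-carrier brothers from the outcross. If PCR-confirmed carriers match them, I'd trust that over the spring result, and try a second allele or RNAi before attributing climbing to this gene.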